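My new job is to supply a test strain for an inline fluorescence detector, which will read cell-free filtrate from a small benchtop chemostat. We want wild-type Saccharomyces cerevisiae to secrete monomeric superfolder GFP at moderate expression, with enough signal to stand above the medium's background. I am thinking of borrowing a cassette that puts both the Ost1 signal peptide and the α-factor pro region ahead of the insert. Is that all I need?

That cassette would cost me signal, because the pro region lowers secretion of this GFP behind Ost1. Its main contribution elsewhere is ER entry, and whether Ost1 covers that through timing or through better engagement of the channel, I can leave it out.

Other labs' rankings conflict, so I will check yield and processing against the hybrid and the whole α-factor leader, blotting filtrate and cells from copy-matched clones. If GFP pools in vacuoles, I will take out Vps10 domain 1. My first build will be Ost1 joined straight to GFP.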